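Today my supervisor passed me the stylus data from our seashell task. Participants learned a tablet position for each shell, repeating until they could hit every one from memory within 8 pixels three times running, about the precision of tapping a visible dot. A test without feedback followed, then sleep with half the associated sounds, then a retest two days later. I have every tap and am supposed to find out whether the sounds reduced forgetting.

The standard move is to measure how much distance from the target grew. That can conceal stabilization when lax training leaves people remembering their own displaced positions, in which case I would prioritize distance between their two placements. But these participants trained to the limit of their tapping precision, so the learned and true positions essentially coincide.

I will go ahead normally, calculating retest error minus baseline error for each shell, averaging by person and condition, and testing uncued minus cued against zero. Distance between placements, reported alongside, should tell much the same story.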